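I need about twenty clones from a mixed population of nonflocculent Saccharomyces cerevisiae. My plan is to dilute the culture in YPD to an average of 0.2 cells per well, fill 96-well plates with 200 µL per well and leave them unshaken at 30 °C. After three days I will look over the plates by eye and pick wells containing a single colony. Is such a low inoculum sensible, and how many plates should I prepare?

Your inoculum suits the job. Sparse yeast in static YPD wells is a problem when OD curves have to agree, because the cells grow as separate microcolonies and replicate traces differ. For that work you would start at an OD600 of about 0.01. You are picking colonies by eye and comparing no curves, so ordinary limiting dilution is right. Dense seeding would put a mixture in every well.

Disperse the cells, check under the microscope that they are not in clusters, and count them. Dilute in steps to one cell per mL, making 50 mL, and keep the suspension mixed while dispensing. Leave the plates undisturbed and carry them gently when you inspect them.

At a mean of 0.2 viable cells per well, Poisson statistics predict growth in about 18% of wells, or roughly 17 per plate. About nine in ten of those will have had a single founder. Prepare two plates at your planned dilution, choose wells showing one colony, and streak your twenty picks on YPD agar.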